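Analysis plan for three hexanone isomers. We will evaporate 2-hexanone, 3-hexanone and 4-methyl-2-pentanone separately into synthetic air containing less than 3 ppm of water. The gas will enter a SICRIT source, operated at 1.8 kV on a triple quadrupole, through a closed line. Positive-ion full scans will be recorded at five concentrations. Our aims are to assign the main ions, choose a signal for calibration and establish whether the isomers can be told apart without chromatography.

We will calibrate in humidified air and use dry air only for isomer fingerprints, interpreting the dry peaks primarily as fragments of protonated ketone.

Calibrating on MH⁺ at m/z 101 in the cylinder gas would probably fail, as would relying on an NO⁺ adduct at 130. Although the dry discharge contains NO⁺ and O₂⁺•, its main reagent can be m/z 29, probably N₂H⁺. Proton transfer releases PA(ketone) − PA(N₂), where PA is proton affinity. With values of 810–840 and 494 kJ/mol, this leaves roughly 320–350 kJ/mol, enough to destroy almost all MH⁺ without collision energy. Transfer from H₃O⁺ releases only 120–150.

1. Blanks will start near m/z 10. We will classify them as dry when 29 accompanies 30 and 32, and as humid when water clusters appear at 37 and 55.
2. For calibration, three quarters of the inlet flow will pass through pure water. After at least eight minutes at constant humidity, we will measure 101 and its hydrate at 119.
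3. Each isomer's humid MH⁺ will undergo collision-induced dissociation in argon, beginning near 20 V.
4. We will then supply dry air at identical source settings and acquire once the reagent ions are steady, allowing for a possible loss of more than tenfold in total current. We expect 45 and 55 from 2-hexanone, whereas the branched isomer may favour 59, 41 or 43. The 3-hexanone standard will define its own pattern. Each mode will have its own library, and 55 will be assigned against the matching blank.
5. Dissociative protonation will be considered supported if the dry scans share their major fragments with the collision spectra and radical-cation markers such as 58 are weak.
6. Selected m/z 29 will meet CO₂ at zero collision energy. CO₂ takes a proton from N₂H⁺ but not HCO⁺, so a product at 45 will support N₂H⁺ without excluding a mixture.

The mechanism rests on limited evidence, and some fragments may form otherwise. We will repeat these checks if humidity or interface voltages change.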